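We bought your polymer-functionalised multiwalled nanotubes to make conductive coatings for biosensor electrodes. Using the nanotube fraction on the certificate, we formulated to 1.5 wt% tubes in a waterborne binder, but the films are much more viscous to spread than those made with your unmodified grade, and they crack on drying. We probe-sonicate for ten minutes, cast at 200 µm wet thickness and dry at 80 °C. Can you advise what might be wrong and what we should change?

The likeliest cause is the extra polymer, which adds solids and can thicken or flocculate the binder, increasing drying stress. We suggest the following:

1. Try 0.5, 0.75 and 1.0 wt% tubes, counting the coating as solids, and use the lowest loading that conducts adequately.
2. Disperse in water first, with pulsed sonication over ice, then stir in the binder. If it suddenly thickens or clumps, try a nonionic binder.
3. Cast two 75 to 100 µm layers, drying each at room temperature before warming. If cracks persist, add a coalescent.

Please also send us the lot number so we can check how the certificate value was measured. TGA in air can understate the nanotube fraction of polyamine-coated grades, because the tubes may burn along with the coating. You would then have added more tubes than intended. If that applies to your lot, we can check the value by nitrogen elemental analysis.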